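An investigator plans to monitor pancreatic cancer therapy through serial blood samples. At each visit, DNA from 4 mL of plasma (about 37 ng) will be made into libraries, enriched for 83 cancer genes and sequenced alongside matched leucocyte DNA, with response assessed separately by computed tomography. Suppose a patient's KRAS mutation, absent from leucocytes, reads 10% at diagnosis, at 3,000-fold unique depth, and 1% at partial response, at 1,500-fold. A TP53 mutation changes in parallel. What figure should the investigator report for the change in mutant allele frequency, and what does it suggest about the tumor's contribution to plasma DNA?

The investigator should report a fall in KRAS mutant allele frequency from 10% to 1%. This is a tenfold decrease, equivalent to a 90% relative reduction or nine percentage points. It suggests that the tumor's share of plasma DNA has fallen roughly tenfold, although tumor DNA remains detectable.

The halving of sequencing depth might seem to need a correction, but allele frequency already divides mutant reads by total reads. The first sample has about 300 mutant reads among 3,000, and the second about 15 among 1,500. Comparing the raw counts would wrongly suggest a twentyfold fall. Lower depth only reduces precision: rough 95% sampling intervals are 9–11% and 0.6–1.6%, so the decline is far beyond counting noise. The input of about 11,000 haploid genomes is sufficient to support both depths.

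Absence of the mutation from leucocytes argues against a germline variant or clonal haematopoiesis, and the parallel TP53 change supports a general decline in tumor-derived DNA. If the KRAS mutation is clonal and heterozygous in a diploid region, the tumor's contribution has gone from roughly 20% to 2%. Since total DNA recovered from 4 mL is similar at both visits, dilution by extra normal DNA does not explain the change.

The result thus indicates substantially less circulating tumor DNA, in keeping with the partial response on computed tomography.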